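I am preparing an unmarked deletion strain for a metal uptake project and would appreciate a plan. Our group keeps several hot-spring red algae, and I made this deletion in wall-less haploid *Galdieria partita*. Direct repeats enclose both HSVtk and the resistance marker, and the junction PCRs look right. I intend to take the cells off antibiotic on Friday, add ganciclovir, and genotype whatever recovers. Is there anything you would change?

Go ahead on Friday. The thing to check with HSVtk in this group of algae is the pairing of drug and genus. Had you made the deletion in *Cyanidiococcus* with CAT–HSVtk, ganciclovir would have given too little inhibition to uncover the rare excision events, and I would have pointed you to 5-fluoro-2′-deoxyuridine. You made it in *Galdieria partita*, for which ganciclovir is an established choice.

1. Use your normal *Galdieria* medium, ganciclovir concentration and incubation period, with the antibiotic omitted.
2. Include drug-free cultures and a treated wild type, so that you can see that the effect depends on the cassette.
3. Purify individual clones from the population that recovers.
4. Amplify across the deletion and within the cassette. You want the shorter locus and no internal band.
5. Return a sample of each clone to the original antibiotic and keep those that are sensitive. This helps exclude survivors that merely inactivated HSVtk.

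Once a clone meets those criteria, you can start the uptake measurements.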